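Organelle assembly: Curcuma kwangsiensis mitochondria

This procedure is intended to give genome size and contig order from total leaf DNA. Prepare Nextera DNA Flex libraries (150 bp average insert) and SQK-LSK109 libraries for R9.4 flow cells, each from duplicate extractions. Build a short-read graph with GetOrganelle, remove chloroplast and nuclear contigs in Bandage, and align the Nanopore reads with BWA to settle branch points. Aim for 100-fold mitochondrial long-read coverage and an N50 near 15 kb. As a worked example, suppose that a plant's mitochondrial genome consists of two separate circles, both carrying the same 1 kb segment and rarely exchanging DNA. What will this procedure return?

My first concern is that the shared segment could falsely join the circles. A 150 bp insert cannot bridge 1 kb, so GetOrganelle will collapse both copies into one node, at roughly their summed depth, with two entrances and two exits. That figure-of-eight fits either two circles or one large one.

Can the long reads tell these apart? With 500 bp of unique anchor on each side, I need to span about 2 kb, against an N50 of 15 kb. At 100-fold coverage, I estimate roughly 70–90 spanning reads per copy. Even at 5–10% error, those anchors should map clearly with BWA-MEM's Nanopore settings. Ligation chimeras and rare true recombinants might contribute a few conflicting reads, but they would need to number in the dozens at this particular repeat to confuse the pairing.

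I also wonder whether coverage runs short in total leaf DNA. If mitochondria supply roughly 2–5% of bases, each megabase of genome needs about 2–5 Gb of sequencing. A large genome could need extra flow cells, but even a third of the target depth, whether from low yield or a less abundant circle, leaves over twenty spanning reads.

I therefore expect the procedure to return two separate circles with the correct contig order. The short-read graph will initially connect them, but Nanopore reads will overwhelmingly pair each entrance with the exit from its own circle. Each circle will contain one copy of the segment, and genome size will be their summed length, counting that 1 kb twice.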